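Equal bands on a blot are easily mistaken for equal activity. Yet cells engineered to make the cystine transporter SLC7A11 tend to import less than cells that naturally carry as much. The added protein probably has to contend with other transporters for an escort to the surface.

A chemist may similarly regard the base tetramethylpiperidine as a mere helper when coupling a thiourea to a secondary amine. In fact it captures the intermediate meant for that amine, and the yield drops. Both explanations involve an overlooked consumer of something scarce.

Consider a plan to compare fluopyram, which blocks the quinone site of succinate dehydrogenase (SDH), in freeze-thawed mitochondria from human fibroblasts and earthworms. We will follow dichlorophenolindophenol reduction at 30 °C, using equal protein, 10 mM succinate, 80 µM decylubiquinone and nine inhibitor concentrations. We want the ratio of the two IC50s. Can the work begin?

Again a helper needs the same thing as the molecule of interest. The quinone site corresponds to the intermediate, fluopyram to the amine, and decylubiquinone to the interfering base. Fluopyram will look too weak, perhaps unequally in the two species, making the ratio unreliable.

The chemist needs a substitute base, but these membranes already contain quinone. Add none, and measure succinate:cytochrome c reductase at matched uninhibited SDH activity. Include cyanide and rotenone, preincubate with succinate and then fluopyram, and start with 50 µM oxidized cytochrome c, reading at 550 nm. This signal also depends on complex III, so titrate each species again with 20 mM glycerol-3-phosphate, which bypasses SDH. A much higher IC50 assigns the effect to SDH, whereas a similar one means that both complexes may contribute.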